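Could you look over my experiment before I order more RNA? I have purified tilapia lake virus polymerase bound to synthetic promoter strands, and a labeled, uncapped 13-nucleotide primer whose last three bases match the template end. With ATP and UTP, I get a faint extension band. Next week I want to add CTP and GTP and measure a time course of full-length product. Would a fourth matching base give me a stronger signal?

I would go down to two matches. This polymerase holds template base 1 at −1, base 2 at the incoming-nucleotide site (+1), and base 3 in a separate pocket, so extra complementarity does not buy useful pairing. Your faint band may disappear once you add CTP, which matches base 2 and probably outcompetes a badly seated primer. That mechanism is inferred, and the gel evidence is limited, so check before the time course.

1. Remove the last base from your primer to make a 12-mer ending opposite base 2.
2. Run both primers with ATP and UTP, then with CTP added, then with all four. Keep the one whose product lengthens and survives the complete mix.
3. Using a labeled NTP, run controls with no primer and with a dinucleotide matching bases 1 and 2. Expect the first to be blank even though CTP binds. The second tests enzyme activity.
4. Confirm the register in a stalled reaction. Copying through position n should give 12 + n − 2 nucleotides, although misincorporation can add about two.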